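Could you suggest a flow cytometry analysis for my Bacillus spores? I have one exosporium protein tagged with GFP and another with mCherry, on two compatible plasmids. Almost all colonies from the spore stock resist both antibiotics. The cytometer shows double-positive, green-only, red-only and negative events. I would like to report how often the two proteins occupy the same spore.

Those quadrants may reflect your constructs. Plasmid fusions can leave many spores dark despite over 99% retention, because resistance does not guarantee expression or assembly. Integrate both fusions in tandem, in single copy at a neutral locus, with native promoters and ribosome binding sites and a terminator between them. Gate spores by scatter, set thresholds with untagged and single-color controls, and count each quadrant in independent preparations. Integration typically gives dimmer signal but over 90% labeling for a single fusion. That evidence comes from one species, so confirm by microscopy before claiming natural subpopulations.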